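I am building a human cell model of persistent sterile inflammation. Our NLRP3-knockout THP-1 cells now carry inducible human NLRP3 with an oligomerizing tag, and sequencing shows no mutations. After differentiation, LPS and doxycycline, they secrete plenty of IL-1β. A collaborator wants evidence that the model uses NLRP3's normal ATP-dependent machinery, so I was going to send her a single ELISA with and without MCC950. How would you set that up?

Broaden the experiment, because MCC950 alone could make you discard a sound model. It holds the NACHT domain closed, and tag-driven clustering seems to loosen that conformation. A fusion can therefore resist it, even when dosed before expression, while still needing NACHT. This is inferred from drug responses of a few mouse-cell constructs, so test it in your human cells.

1. Image the fusion and measure IL-1β after priming and induction, with and without nigericin. Puncta plus trigger-free release warn of resistance. A construct that still needs a trigger should be sensitive.
2. Prepare separate titrations of MCC950 (0.1–10 µM), the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the indirectly acting deubiquitinase inhibitor G5 (0.3–1.25 µM). This comparison matters most. The ranges may need adjusting for THP-1.
3. Add compounds 30 minutes before LPS and doxycycline, and harvest supernatants about 11 hours later.
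4. Calculate 100 × treated/vehicle, using each construct's own vehicle wells.
5. Verify MCC950 on untagged NLRP3 with nigericin and on R260W, the human counterpart of mouse R258W. That mutant checks that the drug works over the same trigger-free schedule.
6. Run all compounds on a trimerized pyrin domain, which recruits ASC without NACHT. Exclude doses that inhibit it, since they affect priming, viability or downstream events.
7. Disable ATP binding in your fusion with a Walker A mutation, and confirm comparable expression.

If MCC950 fails but the other compounds work and the Walker A version is inactive, tell your collaborator that the model signals through NACHT. If nothing inhibits it and ATP binding is unnecessary, suspect that the tag merely gathers pyrin domains together.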